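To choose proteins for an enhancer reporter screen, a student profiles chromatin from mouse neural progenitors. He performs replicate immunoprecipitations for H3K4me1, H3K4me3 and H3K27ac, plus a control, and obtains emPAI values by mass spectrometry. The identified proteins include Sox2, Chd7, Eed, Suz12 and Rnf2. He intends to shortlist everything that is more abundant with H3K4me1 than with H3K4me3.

Question 1. Which proteins could enter his shortlist for the wrong reason, and why?

The PRC2 subunits Eed and Suz12 are the main risks. An immunoprecipitation reads the marks on every fragment a protein occupies. PRC2 peaks may be annotated as promoters, but the complex extends over broad surrounding regions where both H3K4 marks can be similarly scarce. He should expect almost equal scores, with a slight H3K4me1 excess that looks like enhancer preference. Rnf2, a PRC1 subunit, could fall on either side. The narrow margin is more predictable than its direction.

Question 2. How should he prepare the shortlist?

He should average replicates, discard proteins below fivefold enrichment over control, and enter a provisional call from the higher score together with the H3K4me3/H3K4me1 ratio. The decisive step is to flag every PRC1 and PRC2 member as unreliable because of what it is. An enhancer call for any of them means possible binding around repressed promoters. Other near ties should be entered as ambiguous, since equal recovery need not mean dual binding.

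For proteins reaching an emPAI of about 0.1, he can also divide the H3K27ac score by the greater of the two H3K4 scores. This ranks activity roughly. A near tie with low activity is compatible with repressed promoters, although it is not proof.

Question 3. Would agreement between Eed and Suz12 in every replicate justify removing their flags?

It would not, because both subunits and all replicates sample the same chromatin. He needs ChIP-seq for an independent check. For each protein with tracks, he should correlate binned signal with both marks and inspect the complete bound region with several kilobases of flank. The margins of incorrect calls then set his near-tie cutoff, and he should report promoter and enhancer accuracy with Polycomb included and excluded. Evidence for the bias comes from one embryonic stem cell line, so its size in neural progenitors needs this check.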